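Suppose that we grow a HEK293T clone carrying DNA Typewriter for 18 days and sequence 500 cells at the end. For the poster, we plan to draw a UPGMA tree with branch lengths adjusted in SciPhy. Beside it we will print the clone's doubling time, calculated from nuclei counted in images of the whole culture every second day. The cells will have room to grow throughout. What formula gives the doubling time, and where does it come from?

Begin with what produces the counts. If each cell divides at rate b and dies at rate d, a population of N cells gains bN and loses dN cells per day on average. It therefore changes at rate rN, where r = b − d. Integrating gives N(t) = N(0)exp(rt), and taking logarithms gives ln N(t) = ln N(0) + rt. The population doubles when exp(rt) = 2, so the doubling time is ln(2)/r.

A tree would matter if r were inferred from its branching times. In HEK293T cells recorded with DNA Typewriter, holding a UPGMA topology fixed and re-dating it with SciPhy more than doubles the rate from a constant-rate fit. That use calls for joint inference of topology and times, or else linear rescaling.

Here every N comes from an image and every t from the calendar. No branch length appears in the derivation, so the poster's tree cannot affect the answer.

Regress the natural logarithm of the counts on time in days, take the slope as r, and print ln(2)/r. A slope of 0.66 per day, for example, gives about 25 hours.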